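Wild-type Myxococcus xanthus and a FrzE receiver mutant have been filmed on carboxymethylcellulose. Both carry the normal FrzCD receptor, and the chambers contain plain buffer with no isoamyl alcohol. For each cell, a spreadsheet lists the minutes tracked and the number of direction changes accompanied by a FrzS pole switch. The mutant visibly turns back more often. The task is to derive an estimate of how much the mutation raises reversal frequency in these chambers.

A cell reversing at average rate r for time t yields rt events on average. Summing over cells, the expected count is rT, where T is total tracked time. With N verified events, the estimate is therefore r = N/T, and the fold increase is (N_mutant/T_mutant)/(N_wild/T_wild).

This ratio can misrepresent signaling when a lost brake combines with strong chemical or genetic activation and switching collapses. Here there is no stimulant and the receptor is normal, so that combination is absent. Report the ratio directly, and read the increase as ordinary loss of inhibition.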